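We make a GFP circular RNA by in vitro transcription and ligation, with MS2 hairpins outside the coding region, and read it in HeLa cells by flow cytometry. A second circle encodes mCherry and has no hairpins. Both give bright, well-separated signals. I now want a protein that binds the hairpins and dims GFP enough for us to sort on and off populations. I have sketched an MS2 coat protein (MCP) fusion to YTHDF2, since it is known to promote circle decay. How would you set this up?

Build MCP-CNOT7 and MCP-DCP1A first. They are easy to overlook because they belong to the deadenylation and decapping machinery, and your RNA has no tail or cap. Yet either can remove about nine tenths of a synthetic circle's protein output when tethered. YTHDF2 may leave more than half, which would make sorting difficult.

Catalytic function is a poor guide here. Inactive CNOT7 still represses, whereas the actual decapping enzyme, DCP2, cannot be counted on. Recruitment of other machinery is a plausible but unproven explanation.

1. Prepare both fusions and a neutral Flag-MCP as capped, tailed mRNAs.
2. Treat the circles with RNase R and check them by electrophoresis, because digestion only enriches circles.
3. Seed 20,000 cells per well of a 96-well plate. The next day, transfect 75 ng of effector mRNA and 12.5 ng of each circle.
4. At 48 hours, gate on live, single, mCherry-positive cells. Subtract autofluorescence and take the median GFP/mCherry ratio. Divide the ratio with effector by the ratio with Flag-MCP, aiming for about 0.1 or less.
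5. Confirm that mCherry stays steady and that a GFP circle without hairpins is spared.
6. Vary dose and harvest time. GFP is long-lived, so protein made before repression begins may linger.
7. Use junction-spanning RT-qPCR before claiming degradation. Unchanged RNA suggests translational repression, although RNA trapped in endosomes can hide decay. CNOT7 D40A tests the need for catalysis and must not serve as your negative control.

These expectations rest on limited luciferase evidence, and the YTHDF2 estimate comes from circles spliced in cells, so include your YTHDF2 fusion to see the gap in your own system. If you need alternatives, TOB2, CNOT2, CNOT4 and ZC3HAV1 have support from plasmid reporters. Inspect the histogram overlap before sorting, since some GFP will probably remain.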